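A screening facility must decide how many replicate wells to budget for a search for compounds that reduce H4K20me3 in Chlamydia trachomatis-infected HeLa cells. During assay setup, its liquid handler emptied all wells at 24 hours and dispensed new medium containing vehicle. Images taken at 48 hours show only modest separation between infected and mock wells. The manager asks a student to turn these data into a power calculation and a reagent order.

Why might the calculation demand too many wells? Refeeding at 24 hours partly suppresses later hypermethylation. Vehicle comparisons stay fair, but the smaller signal makes reductions harder to detect.

Which control would reveal this? Infected wells left untouched until fixation would. Their difference from refed wells shows how much signal the exchange costs.

What should happen before ordering? Rerun the setup with untouched wells, refed wells, and wells receiving vehicle in their existing medium. Check that the last group retains the phenotype, since this is not guaranteed, then calculate replication from its signal and variability.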